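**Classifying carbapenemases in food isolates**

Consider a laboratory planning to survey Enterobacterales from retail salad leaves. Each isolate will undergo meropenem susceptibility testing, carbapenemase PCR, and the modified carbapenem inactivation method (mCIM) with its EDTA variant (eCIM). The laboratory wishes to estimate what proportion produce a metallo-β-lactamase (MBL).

Counting every double positive could overstate that proportion. Meropenem-susceptible *Citrobacter sedlakii* with extra SED-1 gene copies can give this pattern without an MBL, and other species warrant checking. Discarding susceptible, PCR-negative isolates could instead miss enzymes such as IMP-27.

Where no MBL gene is detected, run parallel mCIMs with imipenem and imipenem-relebactam. Cutoffs are not established, so include KPC, NDM and negative controls. Even incomplete zone restoration supports serine activity, without excluding a serine carbapenemase. Sequence unresolved isolates, maintain precautions meanwhile, and tabulate them as unconfirmed, separately from confirmed MBL producers.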